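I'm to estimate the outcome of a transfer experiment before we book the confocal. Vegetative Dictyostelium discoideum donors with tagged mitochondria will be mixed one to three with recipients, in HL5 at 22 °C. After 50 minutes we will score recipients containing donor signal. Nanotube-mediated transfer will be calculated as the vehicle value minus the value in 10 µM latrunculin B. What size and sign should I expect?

A difference like this measures a pathway only if the second term lacks that pathway. Ours is defined by the inhibitor we add, with nobody looking at what remains. When a structure can outlast the loss of its usual framework, the subtraction removes signal along with background, and if the treatment promotes the structure, even the sign can flip.

For us the framework is F-actin, and Dictyostelium nanotubes do more than outlast its disruption. This concentration of latrunculin B increases them some 25-fold, possibly because microtubules support them, and the induced tubes can hold mitochondria. I can't turn tube numbers into a transfer rate, but our answer could be too small or negative. We might then decide that tubes carry nothing. Latrunculin A is no escape, since they also form at 5 µM.

I'll change the background to 50 µM cytochalasin D, under which tubes are undetectable even if latrunculin B is added. The latrunculin arm can stay as proof that we detect tubes, with a combined arm to test suppression. I'll equalise DMSO, leave the drugs in, and check about 1,000 live cells per arm. If both cytochalasin arms are essentially clear, I'll calculate vehicle minus cytochalasin alone. Its size remains to be measured, and because engulfment and motility may suffer too, I'll report it as cytochalasin-sensitive transfer.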